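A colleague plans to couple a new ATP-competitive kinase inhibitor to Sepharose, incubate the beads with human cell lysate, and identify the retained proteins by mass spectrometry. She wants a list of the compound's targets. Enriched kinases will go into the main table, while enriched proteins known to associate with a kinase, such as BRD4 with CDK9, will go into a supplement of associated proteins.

The sorting rule could hide real targets. In HL60 extracts, BRD2, BRD3 and BRD4 are the most abundant proteins on beads carrying the PI3K inhibitor LY294002, which binds BRD4's first bromodomain directly. Several unrelated kinase ligands appear to enrich the same BET proteins, by an unsettled route. Her compound may not, but if it does, neither recovering CDK9 nor lacking an obvious acetyl-lysine mimic would exclude direct binding.

She should divide one lysate four ways: ligand-free beads, inhibitor beads with vehicle, inhibitor beads with saturating JQ1, and inhibitor beads with MgATP. She should then blot for BRD4, BRD2 or BRD3, and CDK9. Direct binding is supported if the BET proteins exceed background, leave with JQ1 while CDK9 remains, and remain when MgATP removes CDK9. Competing with her own free compound cannot make this distinction, because partners leave with their targets.

Until those blots are done, any co-enriched BRD2, BRD3 and BRD4 should enter the main table as putative direct binders, with indirect capture not excluded.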